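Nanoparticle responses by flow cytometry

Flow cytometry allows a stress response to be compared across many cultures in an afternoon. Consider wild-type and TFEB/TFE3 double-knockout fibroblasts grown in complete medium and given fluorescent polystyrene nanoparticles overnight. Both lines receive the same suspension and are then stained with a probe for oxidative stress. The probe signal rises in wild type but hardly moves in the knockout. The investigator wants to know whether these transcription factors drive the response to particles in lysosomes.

A hasty report would credit the factors with driving the stress, although the knockout may contain too few particles to respond. Even when fed, these fibroblasts can accumulate less dextran and gain no detectable cholesterol from liposomes. What looks like protection may be failed delivery, so measure uptake first and compare the lines at equal internal load.

1. Expose both lines to a grid of concentrations and times with matched vehicle, going higher for the knockout. Include early samples, before retention differences build up.
2. Wash the cells and measure particle fluorescence. Load is the treated signal minus the vehicle signal, each normalized to protein per cell. Confirm by microscopy that the particles are in lysosomes, since the cytometer also detects those on the surface.
3. Give parallel cultures a short pulse of dextran bearing a pH-insensitive dye. Use shared settings that keep wild type on scale and the knockout above background. Albumin uptake and receptor levels cannot replace the particle measurement.
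4. Choose a concentration for each line that gives the same load, preferably at several levels. Keep duration fixed, check vehicle toxicity at each dose, and retain an equal-dose arm for the total effect.
5. Remeasure load in the main run and fit response = genotype + load + genotype × load where loads overlap. One curve suggests that delivery explains the difference, while separate curves support a role after uptake.
6. If loads never overlap, report the question as unresolved. Try another delivery route, or load cells before acutely depleting the factors.
7. Check nuclear translocation and target gene induction in wild type, because their absence weakens the claim. Rescue alone could simply restore uptake.

Laboratories report mixed results on the uptake deficit, and load matching rests on reasoning rather than direct validation. Check your own lines. If their loads agree, equal dosing is adequate.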